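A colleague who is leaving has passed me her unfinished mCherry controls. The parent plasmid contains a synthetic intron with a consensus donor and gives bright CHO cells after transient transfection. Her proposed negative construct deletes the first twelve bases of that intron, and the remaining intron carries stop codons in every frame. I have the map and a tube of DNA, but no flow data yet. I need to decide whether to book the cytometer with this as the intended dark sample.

The main thing is to check on the map how much of the donor survives. This deletion removes both donor bases and positions three to six, so the original site is gone. I can expect a dark sample and book the instrument.

I would have hesitated over a point mutation at intron position one or two with consensus flanks left in place. Transfected reporters like that remain substantially fluorescent, probably because U1 can still pair and the template is abundant. Here the intronic flank has gone along with the donor, and extra copies of an unspliced message will only yield truncated protein. No redesign is called for.

I will sequence the DNA to confirm the deletion and see that the new junction has not created a donor by chance. Then I will transfect it and the parent separately with a blue marker, plus a marker-only well. On day three I will compare red percentages and intensities among blue cells using one gate. If it sits at background, it becomes our routine negative.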